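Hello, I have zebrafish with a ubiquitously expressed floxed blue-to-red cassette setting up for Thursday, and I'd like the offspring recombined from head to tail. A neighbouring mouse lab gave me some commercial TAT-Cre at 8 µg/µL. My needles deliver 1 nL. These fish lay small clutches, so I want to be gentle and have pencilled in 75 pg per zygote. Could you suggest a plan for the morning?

Inject 1 ng into the cell of each zygote. Mix 1 µL of stock with 7 µL of ultrapure water on ice to get 1 µg/µL. Roughly two thirds of carriers should grow up healthy and entirely red.

Using 75 pg would waste your clutch. Protein isn't renewed as it is from mRNA, which probably explains why that amount shows nothing and 0.5 ng mainly gives mosaics. Obvious harm belongs to doses near 10 ng, though its onset is uncertain. Lots may differ, so check on day four and double the dose if most healthy larvae retain blue.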